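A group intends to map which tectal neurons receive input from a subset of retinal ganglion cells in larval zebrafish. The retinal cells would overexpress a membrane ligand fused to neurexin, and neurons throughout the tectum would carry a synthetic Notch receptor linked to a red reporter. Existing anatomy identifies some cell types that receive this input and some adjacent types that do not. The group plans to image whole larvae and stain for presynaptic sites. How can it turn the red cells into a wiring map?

Start from what a red cell can be. It may be a partner that responded, a non-partner that responded, or a cell whose reporter came on by itself. All three look alike, so a map requires an estimate of each.

The second kind cannot be assumed away. In the fly antennal lobe, untargeted ligand labels neurons outside the donor glomeruli, and overexpressed neurexin fusions can do so even while reaching active zones. Synaptobrevin and syndecan fusions reach active zones too, yet label uniglomerular neurons only in donor glomeruli. It follows that a presynaptic stain cannot tell a selective ligand from an unselective one. Similar errors are worth expecting in fish, and with results differing even between labs, the group must measure its own.

Cells of known status make that possible. Let P be the labeled fraction of known partners, N that of known non-partners, and B that of the same non-partner types in larvae without the ligand driver. Then N − B estimates false labeling, and P shows sensitivity.

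1. Choose the reference types in advance. Use non-partners that lie beside the donor axons, and confirm that they express the receptor.
2. Express the neurexin fusion and, in separate larvae, synaptobrevin and syndecan fusions, the first alternatives worth trying.
3. Score P, N and B at the same age and imaging settings. The 10–20 samples per ligand used for fly lobes are a reasonable starting point.
4. If N exceeds B, try another domain or a lower dose and score again.
5. If P is low, stain for the receptor, try a second ligand copy and remeasure N.

Report how often each cell type appears, and hold new partners as candidates until electron microscopy or paired recordings confirm them. Build the map with whichever ligand, neurexin included, labels known partners while N stays at B.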